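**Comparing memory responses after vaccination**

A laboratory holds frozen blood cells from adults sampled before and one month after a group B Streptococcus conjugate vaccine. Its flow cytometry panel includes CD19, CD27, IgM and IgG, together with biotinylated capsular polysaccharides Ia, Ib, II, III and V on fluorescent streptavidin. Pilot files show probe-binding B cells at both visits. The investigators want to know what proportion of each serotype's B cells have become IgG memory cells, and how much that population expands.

Both answers depend on which cells are called specific. These capsules end in α2,3-linked sialic acid, and some B cells bind them apparently through Siglec receptors. Including those cells distorts the phenotype and raises the baseline, which can hide expansion. A dump channel retains them because they are B cells. Streptavidin decoys and dual labelling fail because they bind the polysaccharide itself. Simply discarding them may lose specific cells, so the essential measure is to block before staining.

1. Give each serotype its own colour pair. Since n fluorochromes provide n(n−1)/2 pairs, four cover five serotypes with one pair vacant.
2. Build each colour separately, adding streptavidin gradually to a 4:1 polysaccharide-to-streptavidin molar ratio. Quench with 28 µM biotin and clear aggregates at 2,500 × g for five minutes.
3. Apply viability dye and Fc block in PBS for 20 minutes on ice. Wash in PBS with 0.5% BSA and 2 mM EDTA, stain surface markers for 20 minutes on ice, and wash again.
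4. **Add unlabelled anti-Siglec-9 at 10 µg/mL.** Timing is unsettled, but 15–20 minutes on ice without washing is reasonable.
5. Set aside a no-multimer control. Give the rest multimers, titrated around 2.5 µg/mL, for 30 minutes on ice, then wash.
6. **Select B cells bearing their serotype's two colours and no other probe colour.** Tabulate cross-reactive cells separately, then calculate IgG memory proportions and expansion within the selected populations.

Support for the block is limited, and no correction factor can rescue the pilot files. Compare blocked and unblocked aliquots, expecting cross-reactivity to decline while single-serotype populations remain. Pre-incubation with unmodified polysaccharide, starting at 100 µg/mL for 30 minutes, should reduce only the matching population. Include a different serotype to control for Siglec competition. Confirm probe identity on antiserum-coated beads, and avoid calculating fold changes from baselines below the detection limit estimated from the vacant pair.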